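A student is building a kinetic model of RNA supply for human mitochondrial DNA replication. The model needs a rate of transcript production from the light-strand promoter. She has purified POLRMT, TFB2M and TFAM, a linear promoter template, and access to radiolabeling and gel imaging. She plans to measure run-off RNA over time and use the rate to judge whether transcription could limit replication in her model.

**1. The usual way to count transcripts is to extend a labeled dinucleotide. Why could that mislead her model?**

This transcript starts with three identical bases. The dinucleotide slips or adds +4 early, creating a dead end. Her rate would probably be too low, by an unknown margin, making transcription seem more limiting.

**2. What should she use instead?**

She should use the +1 to +3 trinucleotide labeled on its 5′ phosphate. Although a homopolymer, it extends well, whereas the seemingly anchored +2 to +4 trimer primes poorly. Because the evidence is qualitative, she should confirm no ladder with the repeated nucleotide, one addition with +4 alone, and full-length run-off with all four NTPs.

**3. How does she obtain the rate?**

With saturating, excess primer and TFAM titrated to its optimum, she samples the linear phase and retains free primer on the gel. She multiplies the run-off's share of lane counts by total primer concentration, then divides by template concentration and time. This rate describes only primed RNA made in vitro.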